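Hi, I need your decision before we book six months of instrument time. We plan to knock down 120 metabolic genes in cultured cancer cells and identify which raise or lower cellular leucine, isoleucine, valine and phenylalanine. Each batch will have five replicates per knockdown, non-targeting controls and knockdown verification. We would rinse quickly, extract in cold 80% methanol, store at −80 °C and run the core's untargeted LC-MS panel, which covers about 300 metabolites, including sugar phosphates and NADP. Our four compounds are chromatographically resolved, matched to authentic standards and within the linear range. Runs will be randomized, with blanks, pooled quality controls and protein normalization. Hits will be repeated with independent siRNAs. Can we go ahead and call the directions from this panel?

The claim at stake is limited to whether each knockdown raises or lowers the cellular pools of four amino acids. The test is whether something other than a pool change could produce a reproducible shift in their signals.

Loss or interconversion during harvest is the first candidate. It would be a serious concern for sugar phosphates and NADP, which can change rapidly during rinsing and extraction, but those are merely other entries on the panel. Leucine, isoleucine, valine and phenylalanine are chemically stable, extract well in cold 80% methanol and keep at −80 °C. Medium carryover or leakage during the rinse could affect them, since culture medium contains all four. However, the rinse is quick and shared with the non-targeting controls, so modest carryover or loss should mainly alter the size of a difference, with little reason to reverse it.

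Misidentification could make an isoleucine change look like a leucine change, but chromatographic resolution and authentic standards remove that possibility. Saturation is excluded by the stated linear range. Ion suppression could vary between samples, yet these are abundant, resolved compounds compared within the same cellular matrix, and nothing suggests a knockdown-specific interference large enough to flip a call. Isotope-labelled standards would matter more for absolute concentrations, which are not being requested.

A knockdown that slows growth would yield less material and could appear to lower everything, which protein normalization addresses. Drift could mimic a gene effect if samples ran in groups, but randomization, pooled quality controls and controls in every batch deal with that. Off-target silencing and chance hits among 480 comparisons are both challenged by the repeat with independent siRNAs. A pool might also change indirectly through altered uptake or protein turnover, but that would still be a real change and a correct answer to the question posed.

No alternative explanation survives strongly enough to justify more work, and confidence in the design is high. The instrument time should be booked, and the directions called from this panel as planned.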